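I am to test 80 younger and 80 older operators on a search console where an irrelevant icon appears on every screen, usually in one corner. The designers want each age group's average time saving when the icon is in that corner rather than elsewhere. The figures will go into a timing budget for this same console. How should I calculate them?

These groups may differ in something that feeds the score, and such a trait can pose as the property of interest. A wheat leaf's underside can read wetter than its top by reflectance, probably because structure or composition affects the signal too. Here, people whose attention is captured more have more to suppress, so older operators could save more time without learning any better. To claim a learning difference, I would need icon-free trials to adjust for capture, and a reliability check without outliers.

But the timing budget needs only milliseconds. Time saved counts equally whether it reflects keen learning or great distractibility. I'll subtract each operator's mean correct response time for the usual corner from that for other positions, and report each group's average with its confidence interval.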